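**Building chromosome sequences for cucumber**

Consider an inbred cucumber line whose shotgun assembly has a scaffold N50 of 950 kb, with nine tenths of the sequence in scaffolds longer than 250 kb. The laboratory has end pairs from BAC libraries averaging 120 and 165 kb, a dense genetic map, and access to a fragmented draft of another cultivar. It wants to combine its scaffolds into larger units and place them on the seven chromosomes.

Link these scaffolds directly with the BAC pairs. Align the ends, retain those that map uniquely, and accept a join when at least two independent clones agree on orientation and distance. Use the 120 kb library before the 165 kb library. Estimate each gap as the mean insert size minus the portions of the insert lying within the two scaffolds, and then anchor the products to the genetic map.

The deciding comparison is between insert length and scaffold length. When inserts are four to six times longer than scaffolds, pairs pass over neighbors and form interleaved chains that exaggerate genome length. Such assemblies first need intermediate links from a relative's assembly or from fosmids. Here, nearly all the sequence lies in scaffolds longer than either insert, so a bridging clone will ordinarily connect true neighbors. Borrowing order from the other cultivar is unnecessary and could obscure real rearrangements.

Finish with the routine checks, comparing total span with expected genome size and plotting genetic against physical marker positions.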